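UltraID labeling in primary human T cells

The standard UltraID pulse, 50 µM biotin for 10 minutes, gives no clear labeling in activated, transduced and expanded primary human T cells, even though it works in the FLYRD18 cell line. Copying that protocol risks wasting donor cells or discarding a working construct.

Raising the biotin dose in a long incubation gives detectable labeling. One possible explanation, which isn't established, is that the T cells' own carboxylases leave too little biotin for UltraID. Low ligase levels or slow biotin entry could also be responsible. The starting recipe is the same either way.

First, confirm that your bait fusion is expressed. Prepare UltraID-GFP as the control, since it gives more specific bands than free UltraID.

Keep the cells in biotin-containing medium. About 50 nM is workable, though not shown to be better than biotin-free medium. This biotin may itself cause background labeling, so include transduced cultures without added biotin.

Label with 500 µM biotin for 16 hours at 37°C. A DMSO stock works; match the solvent and activation state in your controls.

A 16-hour incubation sacrifices time resolution. To follow changes, label separate cultures for windows of 2 to 3 hours, starting with 500 µM. Such windows give usable mass spectrometry data, though the overall bait and control profiles separate only slightly. The best dose for these windows and the minimum time aren't established.

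If you want less biotin or shorter labeling, compare 50 and 500 µM for 10 minutes, 2 hours and 16 hours, harvesting at the same activation state. Run a streptavidin blot, including a cell line expressing the same construct and given the standard pulse. Choose the lowest dose and shortest time giving signal clearly above both solvent-only transduced cells and untransduced cells, with unchanged viability. If nothing labels, check expression, the construct and detection. This comparison shows which conditions work, but not why.

The recipe works with one bait, ZFP36L1, and its controls in expanded human T cells, whether rested or reactivated. It isn't established for other baits, other ligases, other primary cells or never-activated T cells, so run the comparison before scaling up with those.

Keep the standard pulse wherever it already labels clearly above a no-added-biotin control, whether in FLYRD18 cells or your own T cell pilot. If the fusion isn't expressed, fix the construct or transduction, because biotin cannot replace missing enzyme. Otherwise, start expanded human T cells at 500 µM for 16 hours.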